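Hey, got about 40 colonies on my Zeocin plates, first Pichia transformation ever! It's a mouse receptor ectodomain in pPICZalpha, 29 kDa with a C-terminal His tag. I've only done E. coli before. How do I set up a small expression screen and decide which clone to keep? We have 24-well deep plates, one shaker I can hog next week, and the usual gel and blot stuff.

Congratulations! I'd screen 22 clones plus an empty-vector or parental control. Restreak now on YPD with 100 µg/mL Zeocin to get clean single colonies.

On Monday, inoculate each into 2.5 mL BMGY without Zeocin. Use a breathable seal and shake at 28 to 30°C and 250 to 300 rpm. On Tuesday, save glycerol stocks, spin at 2,000 g for five minutes, and resuspend in 2 mL BMMY (pH 6, 0.5% methanol) at matched densities, around OD600 1 for Mut+ strains like X-33, or much denser for KM71H. Add methanol to 0.5% daily, and freeze 100 µL of cleared supernatant at 24, 48 and 72 hours.

Run about 20 µL of each final sample for Coomassie and an anti-His blot, TCA-precipitating 1 mL if the signal is faint. Your ectodomain may run high and smeary from glycosylation, so compare a PNGase F digest.

Keep the three clones with the most intact protein relative to cell density and the least aggregate on a nonreducing gel. Check their earlier samples for the best harvest time, retest in 50 mL baffled-flask cultures, and choose by ligand binding if possible. If your protein has a long, flexible stretch rich in serine and threonine, get the winner's band N-terminally sequenced before scaling up, since O-glycans survive PNGase F and can make even a clipped protein run high.

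If everything is blank, blot the pellets for trapped protein and check integration by PCR. For clipping, try 20°C with 1% casamino acids. For weak expression, try clones that tolerate 500 to 1,000 µg/mL Zeocin.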